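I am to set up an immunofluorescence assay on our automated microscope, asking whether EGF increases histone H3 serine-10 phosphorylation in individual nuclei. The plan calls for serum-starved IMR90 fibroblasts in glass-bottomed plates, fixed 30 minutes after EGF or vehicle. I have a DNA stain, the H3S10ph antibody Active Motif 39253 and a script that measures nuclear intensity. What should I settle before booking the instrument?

First I must get an H3K9me2S10ph antibody and compare it with ours on the same samples. In starved IMR90 cells, the phosphorylation that detectably rises at half an hour of EGF shares its tail with dimethylated lysine 9. Our antibody cannot bind such tails, and better optics won't recover a signal from an antibody that never bound. Millipore 05-1354 covers that form but not S10ph alone, so I need the pair.

Bright mitotic chromosomes would be false reassurance, as would staining that vanishes with phosphatase. Neither tells me that every phosphorylated form is visible.

I'll begin with peptides on nitrocellulose, 0.5 and 1 µg each of unmodified, K9me2, S10ph and K9me2S10ph H3 tails. Ours should light up S10ph, and the newcomer should light up K9me2S10ph.

Next come the cells. Different groups get different answers, and some do pick up induced H3S10ph in fibroblasts, so I'll check our stock by Western before imaging. Replicate cultures will go about 24 hours without serum and then receive vehicle or 750 pM EGF for 30 minutes. Each lysate gets both antibodies. I'll take every band over its loading control and set each mark's vehicle mean to one. If just the dual mark goes up, our usual probe is blind to the response.

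For imaging, I'll stain parallel wells from the same treatments with the two antibodies. The DNA stain will help me confirm matching cell cycle profiles, which matters because mitotic nuclei can dominate a well's average. Each stain will be expressed against its own vehicle wells, since raw fluorescence from two antibodies isn't comparable.

A bulk blot could overlook a weak or local rise in S10ph alone, which gives the conventional stain another reason to stay. I'll lay out the plate for both antibodies and book the microscope for after the blots.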